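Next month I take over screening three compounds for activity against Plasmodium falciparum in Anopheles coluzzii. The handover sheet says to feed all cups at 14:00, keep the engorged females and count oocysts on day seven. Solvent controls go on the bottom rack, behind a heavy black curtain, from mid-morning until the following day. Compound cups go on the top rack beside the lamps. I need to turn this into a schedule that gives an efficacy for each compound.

Above all, I must give every cup the same lighting. Mosquitoes kept dark around the meal tend to have higher prevalence and more oocysts, so curtained controls could make all three compounds look active. The shared feeding hour and engorgement check will not protect me, since the effect occurs with similar meal sizes.

I will box all cups at 11:00, feed under foil at 14:00, and keep them in opaque containers until about 08:00 before resuming 12:12. Each rack gets controls and every compound, and I will check temperature and humidity inside the boxes.

The evidence comes from a single laboratory, colony and strain. To gauge the effect here, I will split untreated mosquitoes between dark and lit cups in one incubator over several feeds, comparing meal sizes too.

I will model prevalence as binomial and counts as negative binomial, with feed and cup random, then report 100 × (1 − treated/control) for both. I want controls with at least 50% prevalence and five oocysts per midgut.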